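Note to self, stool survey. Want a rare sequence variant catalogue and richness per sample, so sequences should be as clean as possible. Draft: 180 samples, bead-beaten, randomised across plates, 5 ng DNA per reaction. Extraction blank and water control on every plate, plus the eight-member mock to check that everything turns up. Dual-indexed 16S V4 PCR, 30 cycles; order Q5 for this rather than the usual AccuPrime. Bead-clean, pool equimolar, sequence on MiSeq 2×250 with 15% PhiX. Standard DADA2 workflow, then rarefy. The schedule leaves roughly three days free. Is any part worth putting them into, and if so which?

Five nanograms of stool DNA holds on the order of a few million 16S copies. With reasonably efficient doubling, these approach plateau after twenty to twenty-five cycles. For the remaining rounds, primers are dwindling and each strand is surrounded by relatives sharing long conserved stretches. An unfinished strand can anneal to another organism's template and be completed as a chimera, which is then copied like any real sequence.

Q5 should reduce substitutions, but those are the errors DADA2 models best. Higher fidelity does not guarantee fewer chimeras, and the switch could move their frequency either way. A chimera has good quality scores and can recur across samples. The standard removal step catches many, but can miss those with several parents or those very close to one parent. The survivors would look like rare variants and inflate richness, and rarefying would not correct that. Checking that all eight mock members turn up would not reveal it either.

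The other stages have less need of the time. Blanks and water controls will show reagent contamination, which is a modest threat with stool biomass. Randomisation keeps plate effects from tracking sample groups, and dual indexing limits misassignment. The 2×250 reads overlap almost completely across V4, and 15% PhiX is adequate for this low-diversity library.

Put the three days into a small PCR pilot before committing the 180 samples. Amplify the mock and two or three stool extracts in duplicate with Q5 and AccuPrime at 20, 25 and 30 cycles, and sequence them on a MiSeq Nano run, which should just fit if the reagents are ready. At equal depth, count the mock variants that survive DADA2 but match no true 16S copy, and compare the fractions of stool reads flagged as chimeric, since eight organisms offer fewer pairings than a gut community. Use the enzyme and cycle number that leave the fewest false variants while giving enough library and recovering all eight members, letting the stool chimera fraction settle close calls. If the enzymes perform alike, keep Q5 at the lowest workable cycle number.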